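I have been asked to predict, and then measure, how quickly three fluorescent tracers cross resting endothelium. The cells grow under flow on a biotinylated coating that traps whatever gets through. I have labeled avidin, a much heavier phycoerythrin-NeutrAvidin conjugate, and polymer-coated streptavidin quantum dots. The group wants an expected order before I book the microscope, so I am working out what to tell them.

Permeability follows size only among tracers that take the same route. My two proteins use junctions, so avidin should beat the conjugate. The dots, however, appear to pass through cell bodies, which offer far more surface. I will therefore put them first, at perhaps four times avidin. If I ranked them last by diameter, I could be more than tenfold too low.

I need locations as well as rates. After checking signal linearity and spare binding capacity, I will perfuse each tracer, record its luminal signal I₀, and image the captured signal I every two minutes for twenty minutes, flushing first. Then P = (dI/dt)(V/A)/I₀, where V/A is channel volume over wall area. I expect dots beneath cell bodies, and proteins at cell borders once I finish with 10 nM platelet-activating factor.

Dots stuck in cytoplasm could fool me, so their value stays "apparent" until I remove the cells and find the signal still there. The evidence covers only one cell type and dot formulation. Whatever the dots do, I will judge the junctions by the proteins.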